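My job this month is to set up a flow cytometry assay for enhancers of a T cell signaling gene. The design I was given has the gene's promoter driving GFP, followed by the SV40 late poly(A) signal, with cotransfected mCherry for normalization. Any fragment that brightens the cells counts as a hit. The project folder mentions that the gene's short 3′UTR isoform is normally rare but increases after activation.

GFP needs a cleaved, polyadenylated message just as luciferase does. With SV40 finishing nearly every transcript, a fragment that improves cleavage would never brighten my cells.

I'll add a parallel backbone whose only poly(A) signal is about 100 base pairs around our proximal site, and run each backbone with and without each fragment. Dividing the proximal fold change in GFP/mCherry by the SV40 fold change estimates processing, and I'll report both folds too. Precedent is slim, so hits need read-through checks and genomic deletion, measuring isoforms and total mRNA before and after activation.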